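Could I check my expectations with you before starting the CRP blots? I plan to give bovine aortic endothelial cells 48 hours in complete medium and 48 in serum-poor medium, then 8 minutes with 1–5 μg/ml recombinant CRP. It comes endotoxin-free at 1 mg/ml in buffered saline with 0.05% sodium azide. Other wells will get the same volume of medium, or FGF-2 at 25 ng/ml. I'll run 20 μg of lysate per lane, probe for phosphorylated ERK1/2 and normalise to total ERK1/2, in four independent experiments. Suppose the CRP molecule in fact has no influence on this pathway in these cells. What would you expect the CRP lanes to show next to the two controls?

If the protein does nothing, I need to ask what else arrives with it. Endotoxin is excluded, which leaves azide as the obvious difference from the medium control. A 0.05% stock is about 7.7 mM, and reaching 1 to 5 µg/ml CRP means diluting it 1,000-fold to 200-fold. The cells therefore see roughly 8 to 40 µM azide.

Could that activate ERK in eight minutes? Azide inhibits cytochrome oxidase, and tens of micromolar might inhibit it partly, but producing acute energy stress in intact cells generally takes around millimolar concentrations. Endothelial cells also make most of their ATP by glycolysis, so modest respiratory inhibition should matter little over this interval. I'd want something like ten to a hundred times more azide before expecting a convincing band from it. The saline itself is at most 0.5% of the volume and is negligible.

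I also wonder about handling, because starved endothelial cells can phosphorylate ERK after fluid movement or a temperature change, and eight minutes would catch that response. The control wells receive the same volume, however, so any such rise should be shared, provided all additions use the same warm, serum-poor medium.

I'd expect the CRP lanes to look like the medium control, with low basal phospho-ERK1/2, a normalised ratio near one relative to that control, and no consistent trend from 1 to 5 µg/ml. FGF-2 should give a clearly stronger doublet near 42 and 44 kDa, probably severalfold above baseline, while total ERK stays similar across lanes. A well with 0.00025% azide would be a cheap way to confirm the vehicle is silent, but I wouldn't expect it to change the picture.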